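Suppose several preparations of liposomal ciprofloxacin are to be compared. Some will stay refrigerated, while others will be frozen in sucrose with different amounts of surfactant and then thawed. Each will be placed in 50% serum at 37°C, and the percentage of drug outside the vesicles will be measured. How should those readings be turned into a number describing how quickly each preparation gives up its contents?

Start with 100 units of drug. Polysorbate 20 or Brij 30 added before freezing leaves some free at thawing. Call this burst, measured at time zero, R0. Only 100 − R0 units remain available for gradual release.

Let a fraction f of those escape in thirty minutes. Assuming that the initially free drug stays free and is counted equally at both times, the later reading is

R30 = R0 + f × (100 − R0).

Rearranging gives the early rate as a percentage:

100f = 100 × (R30 − R0)/(100 − R0).

The subtraction removes the burst, and the division allows for the smaller encapsulated pool. The first equation shows why ranking by R30 misleads: a large R0 can outweigh a fall in f. That fall does occur in vitro in 80–90 nm hydrogenated soy phosphatidylcholine/cholesterol liposomes, where one freeze-thaw roughly halves f.

To obtain a burst followed by slow release, therefore, freeze in liquid nitrogen with 4:1 sucrose to lipid by weight and 0.05–0.1% polysorbate 20. Avoid polysorbate 80, which in bench experience leaves agglomerated lipid. Take both readings after thawing, and report R0 and 100f separately.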